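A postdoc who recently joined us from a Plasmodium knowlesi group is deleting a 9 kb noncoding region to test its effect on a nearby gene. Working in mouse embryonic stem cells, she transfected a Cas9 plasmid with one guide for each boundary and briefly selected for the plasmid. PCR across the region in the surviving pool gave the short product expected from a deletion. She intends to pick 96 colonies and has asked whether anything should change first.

Nothing needs to change. In her former organism, I would have suggested one internal guide and a donor with arms of at least 800 bp, which can leave about half the survivors edited even when each arm is 5 kb from the cut. The likely reason is that Plasmodium has no canonical end joining, so a cut parasite generally repairs from the donor or dies. Assuming that two guides and a large screen are necessary can waste effort there.

These are mouse cells, however, and they join broken ends readily. A lone central cut would mostly be resealed, often with a small indel, and those cells would survive with the region still present. Cutting at both boundaries lets end joining produce the deletion, so her design suits the system.

She should pick the 96 colonies, since the pooled band shows that deletions exist without showing how common they are. She can then test each for the deletion junction, use an internal PCR to identify those with no remaining copy, and sequence the junctions of the clones she keeps.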